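One setting applied to unlike things favours whichever it happens to suit.

Mass spectrometrists identify peptides by smashing them, often at a default collision energy. Peptides with more charges than basic residues can do best at about half that energy, probably because a loose proton eases breakage. At the default, their informative fragments are weak, and perfectly measurable peptides look unpromising.

**Exercise**

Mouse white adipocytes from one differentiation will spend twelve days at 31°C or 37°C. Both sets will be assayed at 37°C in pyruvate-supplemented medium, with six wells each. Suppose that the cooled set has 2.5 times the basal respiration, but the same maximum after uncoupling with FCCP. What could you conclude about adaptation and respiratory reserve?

**Solution**

The test condition matches just one group's history, so the comparison may reflect the condition as much as the cells. Assay temperature corresponds to collision energy, and the cooled cells to the highly charged peptides. Their capacity may be underrated, inviting the answer that adaptation raised demand and consumed reserve.

Only the basal increase stands, since it is known to appear at either temperature. Cool-adapted adipocytes have a higher maximum than controls at 31°C, but that lead can be lost at 37°C. Nobody knows what caps the rate. Report the maxima as similar at 37°C, and leave capacity and reserve unresolved. Then measure both groups side by side at each temperature, calculating reserve as maximal minus basal respiration in all four conditions.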